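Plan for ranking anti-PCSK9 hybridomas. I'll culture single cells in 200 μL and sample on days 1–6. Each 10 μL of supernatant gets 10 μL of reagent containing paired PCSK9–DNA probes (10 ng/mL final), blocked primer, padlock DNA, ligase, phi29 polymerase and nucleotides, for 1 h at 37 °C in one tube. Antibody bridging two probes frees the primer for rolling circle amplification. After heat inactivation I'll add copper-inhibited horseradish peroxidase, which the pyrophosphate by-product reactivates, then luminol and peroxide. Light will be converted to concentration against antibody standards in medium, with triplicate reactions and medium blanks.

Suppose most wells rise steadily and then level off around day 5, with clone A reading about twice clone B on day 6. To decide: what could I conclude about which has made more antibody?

I could not conclude that A has made more antibody. The day 6 readings probably lie outside the assay's proportional range, and the order could even be reversed.

Signal requires one antibody to hold two probes. At 10 ng/mL, the probes are roughly 0.13 nM, equivalent in molar terms to only 20 ng/mL IgG. As a rough estimate, a clone reaching a few hundred cells and secreting tens of picograms per cell daily gives tens of ng/mL, so antibody can match or exceed the probes even after twofold dilution. With no wash step, surplus antibody then binds probes singly, and light flattens and eventually falls.

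The plateau points the same way. So few cells cannot exhaust 200 μL of medium, and antibody should be accumulating fastest around day 5. B could be further past the peak, or simply bridge less efficiently.

I'll assay day 6 supernatants neat and at 1:3, 1:10 and 1:100, using only dilutions whose corrected concentrations agree, and confirm the ranking by IgG ELISA.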